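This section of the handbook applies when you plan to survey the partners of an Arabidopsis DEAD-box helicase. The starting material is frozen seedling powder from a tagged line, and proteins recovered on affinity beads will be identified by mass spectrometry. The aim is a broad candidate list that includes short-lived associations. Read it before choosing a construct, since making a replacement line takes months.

1. **Tag the wild-type helicase.** Trapping mutations do not transfer reliably. Motif II E→Q retains Siwi on Vasa but reduces Ago3 recovery by DDX43 in the absence of added ATP, despite letting DDX43 clamp RNA when ATP is supplied.

2. **Extract one aliquot with 1 mM EDTA, omitting magnesium and ATP.** Use 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. EDTA raises the yield of those two wild-type complexes from one silkworm cell line. In seedlings, treat it as a first choice to test.

3. **Extract two more with 5 mM magnesium acetate instead, adding ATP or AMP-PNP to one.** Certain partners require nucleotide and others leave when it is present, so any single buffer can miss some.

4. **Bind for one hour at 4°C and wash three times in the matching buffer.** This maintains each condition throughout.

5. **Process tag-only seedlings in every buffer.** Background can differ between them.

6. **Submit all conditions.** Picking one winner discards candidates, so retain proteins enriched over their own control in any buffer.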